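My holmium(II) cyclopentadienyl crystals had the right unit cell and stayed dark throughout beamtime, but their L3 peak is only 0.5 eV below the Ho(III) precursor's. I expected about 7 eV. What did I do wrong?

Probably nothing. A shift of about 0.5 eV is what you should expect for Ho(II) in a tris(cyclopentadienyl) environment. The familiar 7 eV shift occurs when the added electron enters 4f, as in Sm, Eu, Tm and Yb. In these holmium complexes it enters a mainly 5d orbital, giving 4f¹⁰5d¹, and screens the core hole much less effectively.

The catch is that an oxidized sample would also sit close to Ho(III). Your unit cell and persistent color argue against that, although a partly oxidized sample can still look dark. First align the reference spectra and confirm that drift is well below 0.5 eV, then compare first and last scans for beam damage. Use the same measure, either peak maximum or inflection point, for both compounds.

Next, compare second derivatives using identical light smoothing. The trivalent tris(cyclopentadienyl) precursor has a faint shoulder, seen as an extra minimum 2 to 3 eV below its peak, that vanishes on reduction. If it is clear in the precursor but absent from your sample at comparable noise, that supports mostly Ho(II), without establishing purity. A weakened minimum suggests some Ho(III).

For independent support, record a UV-vis spectrum of the same batch in cold THF. Broad visible bands with extinction coefficients in the thousands fit 5d occupation. Magnetometry also helps, with about 11.4 Bohr magnetons expected against 10.6 for Ho(III), but it needs careful weighing.

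If you get more beamtime, run a 1:1 mixture with the precursor to check that a weakened shoulder is detectable. Also measure the sample, expose it to air and measure again. The peak should move that 0.5 eV back to Ho(III), although decomposition products may lack the shoulder.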